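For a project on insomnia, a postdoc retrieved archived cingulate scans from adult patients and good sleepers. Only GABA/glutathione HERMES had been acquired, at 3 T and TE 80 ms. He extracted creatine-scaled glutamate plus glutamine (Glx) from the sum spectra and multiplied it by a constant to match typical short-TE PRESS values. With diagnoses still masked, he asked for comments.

People usually choose the sum because it retains all transients unsubtracted, but its Glx tends to vary more between adults, relative to its mean, than GABA-difference Glx. It may also reflect linewidth. His constant cannot help, since neither estimate reliably puts people in the order PRESS would. He should remove it, specify difference Glx as the exploratory outcome, and report sum Glx separately as a sensitivity analysis. Evidence from other sites is mixed, so he should examine each estimate's SD/mean and linewidth correlation before unmasking, then adjust the group comparison for linewidth.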